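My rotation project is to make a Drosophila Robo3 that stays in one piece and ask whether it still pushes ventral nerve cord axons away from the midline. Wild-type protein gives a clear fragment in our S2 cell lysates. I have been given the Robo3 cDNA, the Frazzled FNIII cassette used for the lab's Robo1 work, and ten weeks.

I shouldn't rely on that cassette. It protects Robo1, but Robo3 carrying it still gets cut and loses detectable binding to RPTP69d, which increases surface Robo3. Weak repulsion would be uninterpretable. The evidence is from culture only, so I'll verify cleavage in neurons eventually.

I'll map the cut using tags at both ends and truncation standards, then make small changes there. I'll keep only mutants that lower fragment / (fragment + full-length), release less ectodomain, co-immunoprecipitate Slit and RPTP69d, and still increase their surface-to-total ratio normally with added RPTP69d.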